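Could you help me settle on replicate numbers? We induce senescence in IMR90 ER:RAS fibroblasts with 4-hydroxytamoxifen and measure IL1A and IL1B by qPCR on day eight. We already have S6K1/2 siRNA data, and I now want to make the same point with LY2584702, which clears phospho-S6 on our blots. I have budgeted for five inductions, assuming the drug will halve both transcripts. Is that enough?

Five is probably too few, because you should expect much less from the drug than from siRNA. In RAS-induced senescence, LY2584702 suppresses phospho-S6 but lowers IL1A and IL1B only slightly. Depleting either kinase lowers cytokines while hardly touching phospho-S6. Your blots therefore confirm drug activity without forecasting the transcript response.

Plan for a 20% reduction, and allow for no detectable change. That figure is a judgment, and the evidence covers one compound in one fibroblast model, so run a pilot.

Split each pilot induction between vehicle and 2 µM drug, refreshed every two days. Calculate s, the standard deviation of the paired ΔCt differences. For a fractional reduction r, the shift is δ = −log2(1 − r). You need about 9.5(s/δ)² + 3 pairs for 80% power at two-sided α = 0.025 per gene. If s were 0.4, that would mean 18 inductions.

Include combined S6K1/2 knockdown and 25 nM Torin1 as positive controls. Confirm that LY2584702 spares phospho-4EBP1 and preserves arrest. With working controls, a weak response is believable, although it would not make S6K dispensable.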